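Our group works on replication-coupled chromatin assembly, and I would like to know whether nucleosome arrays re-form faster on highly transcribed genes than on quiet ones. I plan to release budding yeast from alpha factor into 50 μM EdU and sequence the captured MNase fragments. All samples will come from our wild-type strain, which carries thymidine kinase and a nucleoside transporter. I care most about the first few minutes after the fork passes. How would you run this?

New DNA is recognized through its label, so a maturation time course is trustworthy only if cells replicate normally while being labelled. That can fail in cac1Δ, where 50 μM EdU can activate the checkpoint and severely hinder S phase. A comparison involving that mutant calls for a heavy-to-light isotope shift and CsCl separation in both strains. You are comparing gene classes within wild-type cells, which tolerate this dose, so go ahead with EdU.

1. Arrest with alpha factor, wash and release into 50 μM EdU. Use flow cytometry on a pilot culture to locate the start of S phase.
2. Fix closely spaced samples through early S phase, plus a later one to show mature chromatin.
3. Digest with MNase to a similar extent in every sample and purify the DNA. Keep part of each digest as input.
4. Attach biotin azide by click chemistry, capture the labelled fragments on streptavidin beads and wash thoroughly.
5. Sequence captured and input DNA with paired ends. Confirm that the earliest captured reads cluster at origins and later ones spread outwards.
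6. Assign each sample a DNA age. Find the distance on one side of isolated origins that contains half the reads, and divide by about 1.6 kb/min. Time since release is a poor substitute because origins fire stochastically.
7. Group genes by transcription, align them at their promoters and compare nucleosome peaks in captured DNA with those of the same genes in the input. Match the groups for distance from origins, so that one is not simply older.
8. Verify any change in spacing using dinucleosome lengths.

EdU is also the more sensitive choice for your question. It enriches nascent DNA about 20-fold and reaches DNA about three minutes old, whereas density separation gives about 6-fold and five minutes. Wild-type organization is roughly 90% restored by five minutes, so gradients would miss most of what you want to see.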